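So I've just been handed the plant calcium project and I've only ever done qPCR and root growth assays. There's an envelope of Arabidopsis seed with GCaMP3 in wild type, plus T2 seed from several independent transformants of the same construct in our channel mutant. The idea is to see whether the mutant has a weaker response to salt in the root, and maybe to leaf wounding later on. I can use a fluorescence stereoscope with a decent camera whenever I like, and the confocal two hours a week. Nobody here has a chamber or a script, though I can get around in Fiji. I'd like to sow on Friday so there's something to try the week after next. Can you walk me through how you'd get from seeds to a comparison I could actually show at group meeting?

I'd use the stereoscope and compare at least three mutant lines with wild type, since insertion site affects sensor expression.

1. Sterilize seed and sow Friday on half-strength MS with 1% agar. Stratify at 4 °C until Monday, then grow vertically for seven days.
2. Pick fluorescent seedlings, since T2 segregates. Favor lines with brightness near wild type and well above nonfluorescent siblings, because autofluorescence stays in the baseline and could make a very dim line look like a weak responder. Save plants for homozygous T3.
3. Lay seedlings in a dish, anchor them with agarose leaving the tips exposed, and rest them in a little liquid medium for 30 minutes.
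4. Record every two seconds at fixed, unsaturated settings. After two minutes, gently add an equal volume of medium containing 200 mM NaCl, giving 100 mM, and record five more minutes. Practice on wild type first, and include medium-only controls, because touch triggers calcium too.
5. Aim for ten seedlings per line across three days, alternating genotypes and using each once.
6. In Fiji, measure the same root zone with Multi Measure, subtract background and calculate (F − F0)/F0, where F0 is the mean baseline.
7. Show mean traces and each seedling's peak, grouped by line. Plot peak against F0 too, to check that small responses aren't confined to dim seedlings.

A reduction across independent lines at comparable brightness is convincing preliminary evidence, and crossing the wild-type reporter into the mutant would confirm it with a matched insertion. Save the confocal for identifying the responding cells.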